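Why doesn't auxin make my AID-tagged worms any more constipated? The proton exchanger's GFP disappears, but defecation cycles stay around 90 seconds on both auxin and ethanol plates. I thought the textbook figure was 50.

Your controls are already slow, which could be masking any auxin effect. Well-fed young adults should cycle every 45 to 55 seconds at about 20 °C. My best bet is that the exchanger is impaired without auxin, either by the tag or through basal degradation by TIR1. Visible GFP doesn't guarantee enough functional protein.

To find out, score N2, TIR1 alone, the tagged allele alone and the full strain on plain and ethanol plates. Time ten cycles in each of five to ten day-one adults.

If only the full strain is slow, switch to TIR1(F79G) with about 1 µM 5-Ph-IAA, which is much less leaky. If the tagged allele alone is slow, outcross it, then move the tag if necessary. If TIR1 alone is slow, outcross or replace that driver. If N2 is slow too, use fresh lawns, check the stage temperature and allow ten minutes after transfer. Slowing only on ethanol calls for less solvent or water-soluble K-NAA.

Which exchanger you tagged also matters. Losing NHX-2 lengthens the cycle, whereas losing PBO-4 (NHX-7) mainly weakens the posterior body contraction, so timing alone could miss it. Record contractions and expulsions separately, ideally on video, because overlooking every other weak contraction would turn a 45-second cycle into exactly 90.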